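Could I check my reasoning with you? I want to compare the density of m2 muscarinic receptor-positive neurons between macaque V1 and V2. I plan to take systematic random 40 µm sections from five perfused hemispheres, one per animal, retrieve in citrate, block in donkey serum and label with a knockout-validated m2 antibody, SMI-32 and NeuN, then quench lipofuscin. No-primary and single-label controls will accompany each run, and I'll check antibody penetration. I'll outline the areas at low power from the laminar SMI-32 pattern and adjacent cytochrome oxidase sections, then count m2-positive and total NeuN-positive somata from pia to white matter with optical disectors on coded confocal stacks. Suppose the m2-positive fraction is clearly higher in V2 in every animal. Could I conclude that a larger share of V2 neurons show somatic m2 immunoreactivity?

We can start with a neuron at the moment of perfusion and ask whether living in V1 or V2 changes its chance of being scored. Anaesthesia or altered acetylcholine release might move some receptors from the surface into the cell, but internalised receptors can still contribute to somatic labelling. Fixation then holds them in place. These neighbouring areas share the same perfusion, citrate retrieval and staining, so handling is unlikely to favour V2 consistently across five animals.

Next, the antibody has to reach our neuron inside a 40 µm section. Densely packed V1 tissue could be harder to enter, but you are checking penetration. Knockout validation addresses binding to other proteins, while the no-primary and single-label controls cover background and bleed-through. Lipofuscin could mimic a positive soma, which the quench addresses. Quenching may dim real signal somewhat, but both areas receive it alike.

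Now our neuron must be recognised among its neighbours. V1 has bands of strongly m2-positive neuropil, which could obscure a faint soma or make a negative one appear outlined. This is the most plausible source of regional bias, but confocal sections with NeuN marking the cell body let us distinguish somatic label from surrounding processes reasonably well. Some ambiguous cells would matter more for a marginal difference than for the clear one proposed. The borders come from SMI-32 and cytochrome oxidase, so m2 does not define its own comparison.

Finally, our neuron enters the count. V1 packs in more neurons, and sections shrink, but dividing by NeuN counts from the same disectors cancels the volume. Disectors also avoid favouring large cells, and sampling from pia to white matter represents every layer.

I would go ahead as planned, and I am fairly confident that the remaining risk of artefact is small. That result would support a larger share of V2 neurons, as identified by NeuN, showing somatic m2 immunoreactivity, which is exactly the quantity your design measures.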